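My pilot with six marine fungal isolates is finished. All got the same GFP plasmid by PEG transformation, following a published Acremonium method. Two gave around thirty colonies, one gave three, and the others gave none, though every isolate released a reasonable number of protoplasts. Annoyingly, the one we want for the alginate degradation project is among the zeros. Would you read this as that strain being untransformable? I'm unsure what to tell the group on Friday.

No. One attempt with a borrowed method only shows that those conditions didn't suit it. On Friday I'd say that three of six isolates gave colonies, pending confirmation by GFP or PCR, and that the alginate strain needs a round of troubleshooting.

My first suspect is regeneration, since plentiful protoplasts can still be dead. Plate them without drug before and after PEG, alongside a water-diluted sample to reveal surviving hyphal fragments. If recovery is poor before PEG, use younger mycelium, shorten the digestion, and compare 1.2 M sorbitol with 0.6 M KCl. If it collapses afterwards, shorten the PEG exposure.

Next comes harsh selection. Run a kill curve on the actual regeneration medium, since salt changes drug sensitivity, and use the lowest dose that stops growth. Allow overnight recovery before overlaying the drug, and keep plates for three weeks.

If those check out, suspect DNA uptake or the marker's promoter. Try 5 to 10 µg of linearised plasmid with about ten million protoplasts, running a successful isolate alongside. GFP the next day would show that DNA gets in and is expressed. If there is none, try mannitol, sorbitol and sucrose in the transformation buffer and PEG solution, each with 20, 40 and 60% PEG. The sugar may not be your problem, but in some fungi even one that suits regeneration gives almost no transformants, so choose by transformant count. An ITS sequence will tell you whether the strain is distant enough to need a promoter from a closer relative.

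I'd propose two more rounds, with Agrobacterium as the fallback.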